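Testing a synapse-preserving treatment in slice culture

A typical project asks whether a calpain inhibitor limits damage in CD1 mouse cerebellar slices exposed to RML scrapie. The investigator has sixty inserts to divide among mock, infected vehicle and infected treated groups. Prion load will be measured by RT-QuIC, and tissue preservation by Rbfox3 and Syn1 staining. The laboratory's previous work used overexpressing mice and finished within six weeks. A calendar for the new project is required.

The calendar should follow neuronal loss in animals of the same genotype and prion strain. Wild-type slices can be just as slow, reaching a prion plateau around week 11 but showing measurable degeneration only from about week 20. Even doubling the old endpoint would finish two to three months early.

Give each group twenty inserts. Harvest two on each of days 28, 56, 84 and 112, then six on day 140 and six on day 168, the primary endpoint. Sound cultures survive these 24 weeks, although a backup batch is prudent. Allow 72 mL of medium per full-term insert, plus overage.

At each harvest, average the stained area across three granule layer fields per slice. Similar values on days 84–112 are expected. Assess the inhibitor only after infected vehicle slices fall below age-matched mocks, because the test is otherwise inconclusive.

The onset estimate rests on sparse evidence. A local pilot showing earlier loss can justify a shorter calendar, whereas high prion load alone cannot.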